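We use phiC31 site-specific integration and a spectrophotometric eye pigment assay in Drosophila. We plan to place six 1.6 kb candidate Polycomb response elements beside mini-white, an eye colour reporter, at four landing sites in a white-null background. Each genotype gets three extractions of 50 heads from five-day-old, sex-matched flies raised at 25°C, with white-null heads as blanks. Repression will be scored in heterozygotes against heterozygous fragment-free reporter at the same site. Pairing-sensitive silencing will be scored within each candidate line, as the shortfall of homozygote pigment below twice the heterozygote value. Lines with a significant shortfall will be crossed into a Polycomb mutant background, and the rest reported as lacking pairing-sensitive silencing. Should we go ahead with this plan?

Landing sites differ in how strongly they express mini-white, but comparing heterozygotes with the fragment-free reporter at the same site accounts for that in your repression score. Age, sex, temperature and background absorbance are also controlled. Three extractions of 50 heads should reveal large effects, though they may miss subtle ones.

The pairing score is more vulnerable, because it assumes that two copies without silencing give twice the pigment. At transcription, that need not hold. Homologous chromosomes pair in Drosophila somatic cells, and enhancers can activate the promoter on the other copy, so a homozygote can exceed twice the heterozygote. Suppose the empty reporter rises threefold at one site and a candidate rises only twofold. The candidate has lost a third of its expected output, yet you would report it as lacking pairing-sensitive silencing.

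Going from transcript to pigment can distort things the other way. White is part of a transporter for pigment precursors, and pigment levels off as the eye approaches full colour. A heterozygote already at 70% of the maximum cannot double, so it would show a shortfall with no silencing at all. Diluting the extract would not help, because that ceiling is in the eye.

The Polycomb crosses might eventually expose some false positives, but the false negatives would never reach them. Nor can your heterozygous controls show what a second copy normally does. I am confident that doubling is an unsafe assumption, although the size and direction of the error will depend on the site.

You should change the pairing comparison before going ahead. Include fragment-free homozygotes at all four sites, and test whether each candidate's homozygote-to-heterozygote ratio falls below the control ratio at that site, using the interaction between construct and zygosity on log pigment values. Also measure wild-type heads to locate the pigment ceiling, and treat comparisons approaching it as inconclusive unless the homozygote is actually paler than the heterozygote. Then choose lines for the Polycomb crosses on that basis.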